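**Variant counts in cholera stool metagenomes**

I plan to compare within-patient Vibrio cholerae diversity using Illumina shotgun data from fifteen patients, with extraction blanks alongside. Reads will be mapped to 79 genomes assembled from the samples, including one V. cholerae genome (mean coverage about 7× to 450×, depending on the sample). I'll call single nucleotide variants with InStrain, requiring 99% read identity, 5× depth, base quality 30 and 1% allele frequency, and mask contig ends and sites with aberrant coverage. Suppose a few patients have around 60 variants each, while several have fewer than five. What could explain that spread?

Start with how rare an allele each sample can reveal. At 7×, one read represents 14% of a site's coverage, and InStrain needs multiple supporting reads to exclude error, so only alleles at roughly 30% or more are reliably within reach. Many sites will also miss your 5× cutoff. At 450×, detection approaches 1–2%. Since recent mutations in an acute infection should mostly be rare, this difference could easily turn 60 calls into fewer than five.

Deep samples also expose low-frequency errors and reads from related organisms missing from your references. Your filters reduce these, but blanks won't reveal mismapping, and a few conserved genes could supply dozens of calls. Check for clustering and strand bias.

Mixed infection or a mutator lineage could produce real differences, but neither is needed to explain this spread.

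The likeliest explanation is unequal V. cholerae coverage, so don't rank patients on raw counts. Plot counts against depth, then subsample to a common coverage, say 50×, and compare shared callable sites at a frequency cutoff of about 10%, excluding shallower samples. If an excess survives, look for variants at similar frequencies, suggesting a second strain, or mismatch repair defects with many transitions, suggesting a mutator.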